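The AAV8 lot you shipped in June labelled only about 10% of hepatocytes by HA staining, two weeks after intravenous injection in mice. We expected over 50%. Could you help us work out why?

Yes. My first suspects are a lower delivered dose than intended or HA staining that misses weakly expressing cells, though we should check the lot too. Two weeks is normally long enough for AAV8 in liver.

Start with the results for each mouse. A mix of good and poor animals suggests missed tail vein injections, which retro-orbital dosing can reduce if your protocol allows. If all are low, recalculate the dose from this lot's titre. Roughly 1 to 3 × 10^11 vector genomes per adult mouse usually reaches most hepatocytes. Use freshly thawed vector, diluted in PBS with 0.001% Pluronic F-68 to limit losses to plastic.

The most useful test is qPCR for vector genomes in the liver you already have. Well under one copy per cell points to delivery or the vector. Several copies point to detection or expression, so restain with antigen retrieval beside a known HA-positive control and check transgene RNA. If RNA is low, consider the promoter, as CMV silences in liver and TBG is more dependable. Females also transduce less well, and pups dilute the vector as they grow.

Please send us the lot number, construct, dose, storage history and the animals' age and sex, and keep any remaining vector for retitration. If the cause stays unclear, compare it with a proven lot in three mice each before running another cohort.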